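A treatment that clears one thing from a sample can also clear whatever else is poorly anchored. Today's reading gave me an example. When leaf cells are fixed with aldehydes and opened with detergent for antibody staining, the actin-organising complex ARP2/3 can wash away and seem naturally scarce. Aldehydes probably tether it too slowly or incompletely. Applying another crosslinker, MBS, before and during fixation keeps it there. So "fixed" needn't describe everything in a specimen.

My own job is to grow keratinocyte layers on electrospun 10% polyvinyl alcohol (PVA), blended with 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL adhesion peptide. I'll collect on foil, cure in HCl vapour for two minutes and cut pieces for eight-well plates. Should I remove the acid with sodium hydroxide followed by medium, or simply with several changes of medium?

I too would be soaking something whose useful ingredient is only mixed in. Liquid carries off what is weakly held, while the sturdy framework stays and reassures me. Curing is my aldehyde fixation, the wash is my detergent, and the peptide is my ARP2/3. With medium first, it leaches out of perfectly good fibres, cells attach no better than on plain PVA, and I'd blame my choice of peptide.

I can't borrow the botanists' crosslinker on that resemblance, though. What retains peptide in this formulation is strong base as the very first soak, for reasons that are unknown.

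So I'll keep the cured mats dry under vacuum, then put them directly into 1 M NaOH for 12 hours at room temperature, wearing gloves and goggles. No separate coupling is needed. Only afterwards will I wash with medium, repeating until its pH stays at that of fresh medium.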